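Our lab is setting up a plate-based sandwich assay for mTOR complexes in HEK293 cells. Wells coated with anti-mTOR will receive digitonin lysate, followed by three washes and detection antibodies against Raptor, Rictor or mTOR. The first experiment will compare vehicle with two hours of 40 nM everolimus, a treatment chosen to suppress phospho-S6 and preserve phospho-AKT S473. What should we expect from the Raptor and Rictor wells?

You chose the treatment by what it does to phosphorylation, but your instrument reports proteins staying together through lysis and washing. Selectivity needn't carry over between the two. A cell's phosphorylation level depends on feedback and phosphatases as well as on the kinase, and says little about how a complex will fare once extracted.

It would be natural to forecast low Raptor and level Rictor. That may set the Rictor expectation too high, so that a working assay appears unable to distinguish the complexes.

In starved, refed mouse fibroblasts, your treatment reduces both partners in mTOR precipitates with phospho-AKT unchanged. No mechanism is established, so for HEK293 cells on plates, treat a fall in both as a provisional forecast.

To test it, divide each partner signal by the mTOR signal and compare drug with vehicle in four or more matched cultures, measuring both phosphoproteins in those lysates too. Then take a portion through an mTOR IP and denaturing Western, because native detection can mistake a covered epitope for a departed partner. If less Rictor is really being recovered, the blot should show the decline as well.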